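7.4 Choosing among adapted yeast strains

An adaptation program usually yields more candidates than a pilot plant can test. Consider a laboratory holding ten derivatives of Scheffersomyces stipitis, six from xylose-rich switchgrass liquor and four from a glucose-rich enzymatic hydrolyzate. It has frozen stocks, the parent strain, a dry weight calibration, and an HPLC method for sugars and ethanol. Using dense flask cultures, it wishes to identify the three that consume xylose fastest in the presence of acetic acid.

Grow every candidate's inoculum in two ways, on glucose and on xylose, and rank the two sets separately. Using xylose alone is attractive because it removes induction lag. In whole hydrolyzate, however, yeast consumes glucose first and must induce xylose metabolism while stressed. Adaptation may improve this transition without raising the fully induced rate, so a strain can trail its parent after one preculture and lead after the other. Glucose alone can likewise hide gains in induced capacity, and the sugar that dominated adaptation does not predict which test is needed.

1. Prepare paired precultures of all strains, parent included, in defined medium with 50 g/L of either sugar.
2. Harvest at a matched growth stage while sugar remains, since glucose depletion can relieve repression. Wash without sugar and pitch promptly at an optical density of 40–50.
3. Ferment 70 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, matching pH and aeration. The acid-free flasks distinguish generally faster switching from acid-tolerant switching. Expect acid to slow glucose-grown cells more.
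4. Calculate q = fall in xylose concentration / (elapsed time × mean biomass concentration). The shared interval must begin at pitching, so that lag counts, and end before any culture exhausts its xylose. Record ethanol yield as well.
5. Express q relative to the parent from the same preculture. Calculate the switching index, q(glucose-grown)/q(xylose-grown), for which values near one mean little penalty from glucose. Test the strain × preculture interaction before pooling.
6. Where rankings conflict, follow the glucose-grown order for glucose-first processes, and the xylose-grown order for induced cells entering low-glucose liquor.
7. Confirm finalists in real hydrolyzate, including volumetric rates, because fast cells may still grow poorly.

The evidence for reversal is narrow and its mechanism is unsettled, so let the paired flasks show whether it applies. Preculture probably matters less when a small inoculum grows for many generations, and xylose alone suffices when only induced capacity is of interest.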